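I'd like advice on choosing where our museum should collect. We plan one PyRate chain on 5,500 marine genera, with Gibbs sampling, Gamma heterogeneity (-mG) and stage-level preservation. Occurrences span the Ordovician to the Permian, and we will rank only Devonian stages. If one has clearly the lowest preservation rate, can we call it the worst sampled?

Most people would ask about edge effects, but your records extend well past both ends of the Devonian. My concern is that "clearly" will be judged within one run, and repeats sharing a setup also share its bias. Polymer particles made on one stirrer agree in size, yet another model at the same setting can give different sizes, possibly because it agitates differently.

Your chain is that single stirrer. Its ranking could look too secure and send your collectors to the wrong rocks.

On datasets this large, Gibbs sampling with -mG can produce steady traces whose preservation rates differ widely between replicates, probably from poor mixing. Remove -mG, and Gibbs closely matches Metropolis-Hastings, though lineage differences are then ignored. Run ten age-randomised replicates to effective sample sizes above 200, and choose your stage only if their overlaid rates agree.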